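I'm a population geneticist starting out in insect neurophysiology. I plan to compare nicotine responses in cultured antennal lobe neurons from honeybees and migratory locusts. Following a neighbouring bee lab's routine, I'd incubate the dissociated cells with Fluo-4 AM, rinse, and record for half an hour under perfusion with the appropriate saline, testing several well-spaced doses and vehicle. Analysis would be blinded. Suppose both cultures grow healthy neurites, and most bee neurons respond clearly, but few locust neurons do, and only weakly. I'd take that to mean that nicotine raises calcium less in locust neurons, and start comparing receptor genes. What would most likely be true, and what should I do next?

A weak Fluo-4 response can mean either little calcium entry or little working dye in the cytoplasm. Healthy neurites argue against a dying culture, spaced doses limit desensitization, and vehicle and blinding cover perfusion artefacts and scoring bias. None of these shows that the two species hold the indicator equally well.

A true receptor difference is possible, but acetylcholine is the main excitatory transmitter of insect olfactory input, and locust neurons have functional nicotinic receptors. Widespread insensitivity in the antennal lobe would be surprising, which turns attention to what the cells do with the dye.

Fluo-4 AM must enter the cell, be cleaved by esterases and then stay there. Living cells can pump out the ester through multidrug transporters and the cleaved dye through organic anion transporters. Locusts, as plant feeders, are well equipped to export foreign compounds, and a routine that works in bees need not transfer. Export would continue throughout the half hour, with perfusion carrying the dye away, so later doses would be tested on progressively emptier cells. Once fluorescence approaches background, dividing by baseline no longer rescues the comparison. Perfectly healthy neurons would then appear to respond rarely and weakly.

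The likelier explanation is therefore poor loading or retention of dye in the locust neurons. That deserves moderate confidence, with active export the leading but less certain mechanism.

The next step is to follow raw fluorescence above background from the rinse onward in both species, applying ionomycin in calcium-containing saline to sister dishes early and late to reveal how much usable dye remains. If the locust signal is small or fading, the nicotine series should be repeated with a transport inhibitor such as probenecid during loading and recording in both species. Receptor genes become worth comparing only if the gap persists in demonstrably well loaded cells.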